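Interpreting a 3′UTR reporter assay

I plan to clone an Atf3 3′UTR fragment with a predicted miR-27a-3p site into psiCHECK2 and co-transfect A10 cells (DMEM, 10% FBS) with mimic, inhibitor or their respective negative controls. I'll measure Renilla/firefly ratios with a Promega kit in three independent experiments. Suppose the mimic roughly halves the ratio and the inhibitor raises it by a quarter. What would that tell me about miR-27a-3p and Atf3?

I start with the plasmid entering the cell. In psiCHECK2, the Atf3 fragment sits behind Renilla, while firefly is expressed separately from the same molecule. Differences in delivery, cell survival and lysate recovery should therefore affect both and largely cancel. The Renilla message is then translated or degraded, and the kit reads the resulting enzyme, so the ratio cannot tell me whether repression comes from RNA decay or reduced translation.

Could the mimic lower expression nonspecifically? A general slowdown would reduce both luciferases, and the negative control mimic accounts for much of the burden of transfected RNA. To halve the ratio, an artefact would need to be sequence-dependent and favour one reporter twofold. The inhibitor makes a mimic overload effect unlikely, because blocking the endogenous miRNA moves the ratio the opposite way. Its smaller effect is reasonable, since it can only release the repression already present. A rise of a quarter implies that this was roughly 20%, or somewhat more if inhibition is incomplete.

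I also wonder where the miRNA acts. It could bind elsewhere in the fragment or the Renilla transcript, or regulate something that affects the reporter. Those routes could give opposite responses to mimic and inhibitor too. However, a chance effect of this size is less likely than action at the predicted site that I deliberately inserted, so I see this as a limit on mapping the interaction.

I would read the result as good evidence that miR-27a-3p represses the Atf3 3′UTR reporter in A10 cells, most likely through the predicted site, with endogenous miR-27 providing modest repression. To establish direct targeting, I would mutate the seed match and expect both responses to disappear, with empty vector alongside. Because the fragment leaves the rest of the native transcript behind, I would measure Atf3 mRNA and protein before claiming regulation of the endogenous gene.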